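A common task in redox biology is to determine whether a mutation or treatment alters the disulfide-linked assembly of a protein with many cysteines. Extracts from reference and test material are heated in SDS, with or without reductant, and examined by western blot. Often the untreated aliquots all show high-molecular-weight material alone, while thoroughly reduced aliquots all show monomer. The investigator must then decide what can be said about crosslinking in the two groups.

Neither result shows that the groups are alike. A subunit remains in an oligomer whether it is attached by one disulfide or many, and complete reduction erases the distinction. The useful comparison lies between these extremes, where lightly attached subunits should be released first. For a very cysteine-rich protein, this can take a surprising amount of reductant. Even 4% β-mercaptoethanol (about 0.57 M), ordinarily considered fully reducing, may act only partially.

1. Extract without reductant, blocking free thiols with N-ethylmaleimide, for example at 100 mM. If blocking alone yields a measurable mixture of monomer and oligomer, compare the non-reduced lanes directly.
2. Otherwise, distribute each extract into SDS buffers with increasing β-mercaptoethanol, working in a fume hood. Final concentrations of 0, 1, 4, 10 and 30% are a reasonable but untested start.
3. Hold protein concentration, time in reductant and heating constant, such as ten minutes at 98°C, because each affects how far reduction proceeds.
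4. Run reference and test in adjacent lanes at every dose. Put a reductant-free negative control after the non-reduced pair to guard against diffusion. If space is short, favor intermediate doses over replicates.
5. Blot the whole gel, including the wells, and compute oligomer/(monomer + dimer + oligomer) for each lane.
6. Select the dose at which the reference clearly contains both monomer and oligomer, and repeat at that dose with independent preparations.

Evidence for this approach is limited, so confirm that monomer replaces oligomer as the dose rises and that the groups keep their order across informative doses. A pair that is all oligomer or all monomer is uninformative. The highest dose estimates total expression only if the oligomers actually disappear.

The measurement describes resistance to reductant, an indirect sign of crosslinking, and does not give the oligomer fraction in living cells. Establish the dose afresh for each construct and extraction method.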